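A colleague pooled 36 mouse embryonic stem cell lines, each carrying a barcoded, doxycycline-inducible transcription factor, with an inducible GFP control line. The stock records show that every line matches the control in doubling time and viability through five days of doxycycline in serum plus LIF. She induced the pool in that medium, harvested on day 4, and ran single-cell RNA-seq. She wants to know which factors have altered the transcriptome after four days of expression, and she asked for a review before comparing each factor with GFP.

Most people would first compare each factor's day 4 cells with the controls, and here that is the right thing to do.

A late harvest misleads when potent factors push cells out of pluripotency in serum plus LIF. Those cells change within 12–24 hours, then divide more slowly and die more often while their neighbors multiply. Such screens need a harvest at about 24 hours, before the strongest hits become too scarce to test. Her lines, however, grow and survive like the control under induction for longer than the experiment lasted. Relative representation follows roughly exp(−Δr × t), where Δr is the net growth deficit and t is time. With Δr near zero, each line keeps its share, so she can proceed as planned.

1. Remove poor-quality cells and doublets, assign cells to factors by barcode, and normalize the counts.
2. Exclude the 36 factors' own genes, so that overexpression alone cannot produce a hit.
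3. Compute about 50 principal components and locate the centroid of the GFP cells.
4. Measure each cell's distance d from that centroid. Score it as (d − mean)/SD, using the mean and standard deviation of the GFP cells' distances.
5. Compare each factor's scores with the GFP scores by a Mann–Whitney test. Correct for multiple testing and call hits at adjusted P < 0.01.
6. Repeat with pluripotency and lineage gene sets. Check separately whether those genes rise or fall, because distance has no direction.
7. Report the number of cells beside every score.

The resulting list will identify factors that shift expression at day 4, although a shift alone does not establish differentiation. Her harvest suits her question, and she has no need to repeat it earlier.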